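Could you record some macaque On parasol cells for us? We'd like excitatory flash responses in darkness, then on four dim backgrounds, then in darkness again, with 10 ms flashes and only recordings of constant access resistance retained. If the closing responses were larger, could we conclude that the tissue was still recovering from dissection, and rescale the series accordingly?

Improving electrical access would be most people's first suspect, but your resistance criterion covers that.

However, your two blocks differ in prior experience as well as elapsed time, and cells keep traces of an environment after leaving it. Diatoms previously grown with broth yield more colonies in an otherwise identical DNA transfer, possibly because their physiology has shifted.

For your retina, that earlier environment is the four backgrounds. Dark gain is held a little below maximum by a nonlinearity that seems weaker following light, even without significant bleaching. Larger closing responses could therefore come from stable tissue, and rescaling would distort good data.

A return to darkness cannot separate drift from light history. We suggest completing all dark measurements first, then giving fixed flashes near 0.05 isomerizations per rod per second, immediately and after each background. We would infer drift only from persistent changes there that exceed trial-to-trial uncertainty.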